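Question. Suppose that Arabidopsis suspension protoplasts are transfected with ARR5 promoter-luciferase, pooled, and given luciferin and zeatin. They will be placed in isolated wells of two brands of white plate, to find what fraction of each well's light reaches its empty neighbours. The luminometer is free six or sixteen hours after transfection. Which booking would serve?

Model answer. The later booking leaves time for a reporter to be produced before it is stimulated, and product made in advance can conceal new induction. Accumulated luciferase probably explains why these cells lose most of their visible cytokinin response overnight. An inhibition assay would therefore start at about six hours and include ARR2 to strengthen the response.

That masking may well occur here, but it cannot change the answer. A photon crosses a well wall equally easily whether basal or induced enzyme produced it.

Either booking serves, so take the convenient overnight one with the reporter alone. Subtract instrument background, divide each neighbour's reading by its source well's reading, and compare the brands.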